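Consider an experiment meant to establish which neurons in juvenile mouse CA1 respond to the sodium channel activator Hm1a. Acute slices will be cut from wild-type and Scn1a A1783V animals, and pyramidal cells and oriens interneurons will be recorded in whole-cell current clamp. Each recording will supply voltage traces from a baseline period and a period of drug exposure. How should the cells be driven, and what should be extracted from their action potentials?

Begin by tuning a synaptic stimulus to about 50% firing, then freeze it. This choice follows from how spikes become data.

A shock yields either a success or a failure, so the measurement is p = shocks evoking a spike / shocks delivered. A stimulus that always succeeds leaves no room for an increase, and one far too weak can keep failing after excitability rises. Midway, p has room to move. Readjusting the stimulus to restore 50% would erase the change in p.

A 1 s step measures a different quantity, the rate of sustained firing. Under Hm1a that rate can remain nearly constant while p in oriens interneurons goes from roughly 0.5 to 0.8. Wild-type pyramidal cells also gain spikes, even with inhibition intact. An unchanged rate therefore cannot establish insensitivity.

Neither can an unchanged p. A1783V pyramidal cells show no detectable rise, yet their threshold falls. Threshold drops by a few millivolts in both cell types and both genotypes, which means that it cannot expose the genotype difference by itself. Both measurements are required, giving this procedure.

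1. Hold the cell at −60 mV with no more than ±50 pA, omitting synaptic blockers.
2. Set Schaffer collateral intensity so that four to six of ten shocks at 1 Hz succeed.
3. Apply 10 ms somatic pulses at rheobase, and note the voltage at which dV/dt reaches 10 mV/ms.
4. Add 50 nM Hm1a and repeat both measurements, retaining the original shock intensity.
5. Follow the fiber volley and field EPSP throughout, as the drug can increase the field EPSP too.

Finally, ten independent trials at p = 0.5 have a standard error of √(0.25/10), or about 0.16, which is too coarse for labelling individual neurons. Call a population responsive when its rise in probability or fall in threshold clearly exceeds that of time-matched vehicle controls.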